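Dear colleague,

Seeing bacteria survive treatment inside catheter pieces implanted under a mouse's skin, a hasty reader would call the antibiotic useless. Yet host tissue plugs the intact tubes, probably shutting the drug out. Split them lengthwise and the same drug can work.

Similarly, protein clumped onto beads yields fewer identifications after a cool overnight enzyme digestion than after a brief hot one, possibly because the clumps stay closed. The recovered peptides look well cut, which conceals the loss. In both cases the agent may never meet its target. Now to your proposal.

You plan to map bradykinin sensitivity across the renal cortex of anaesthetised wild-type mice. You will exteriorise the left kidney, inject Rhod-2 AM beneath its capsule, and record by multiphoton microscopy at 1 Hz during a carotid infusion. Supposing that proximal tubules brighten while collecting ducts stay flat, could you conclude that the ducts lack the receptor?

No, because your reporter has to travel to the cells, and wherever it fails to arrive you will record indifference. The dye is your antibiotic, and the duct cytoplasm is the catheter's interior. Bright proximal tubules, like those well-cut peptides, vouch only for what was reached.

Subcapsular injection leaves collecting ducts almost unlabelled, even with sulfinpyrazone to block dye export, so poor access is the probable cause. You cannot split or heat a living duct, so bring the dye closer. Micropuncture a distal tubule or the adjacent interstitium, piloting about 10 µM, and wait about 30 minutes. Confirm cytoplasmic loading, and finish with local ATP before calling any cell unresponsive. Loaded cells in flowing ducts can spontaneously peak at about three times baseline, so judge bradykinin against an equally long baseline and vehicle controls.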